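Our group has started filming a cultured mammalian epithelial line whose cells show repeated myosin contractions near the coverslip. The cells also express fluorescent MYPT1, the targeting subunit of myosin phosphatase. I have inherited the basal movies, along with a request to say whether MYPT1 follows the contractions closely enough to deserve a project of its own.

I can't dismiss MYPT1 on a flat cell average. In fly follicle cells, phosphatase converges on basal myosin patches while its overall level holds nearly steady, so generous masks sum gains and losses to almost nothing.

Our cells may differ, and measuring at both scales will let me check. I'll set a small region inside the time-averaged myosin hotspot, fix it relative to the cell unless pulses travel, and compare its bleach-corrected MYPT1 trace with the whole footprint's. If only the small region cycles with myosin, I'll suspect redistribution.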